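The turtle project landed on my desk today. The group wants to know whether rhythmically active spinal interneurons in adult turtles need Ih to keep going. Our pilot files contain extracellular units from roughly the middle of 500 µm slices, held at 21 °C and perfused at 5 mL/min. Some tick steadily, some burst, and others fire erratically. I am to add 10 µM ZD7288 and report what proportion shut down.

These cells lie beneath about a quarter of a millimetre of cool tissue. However quickly the bath exchanges, ZD7288 can need 70–90 minutes to block Ih almost fully in such slices, probably in part because it penetrates slowly. If I stopped at 20 minutes, I could label dependent cells resistant. The evidence for that timing is slim, and turtles may differ, so I want my own calibration.

I will voltage-clamp a few neurons at the same depth, temperature and flow, stepping from −60 to −130 mV for 1.5 seconds. Ih is the steady-state current minus the instantaneous current. Repeating this during wash-in lets me plot 1 − I(t)/I(baseline) and pick the time when it flattens near one. A flat firing rate would not do, since firing can survive partial block.

If patching proves impractical, I will start with 90 minutes. Minutes 0–10 give me a baseline. During minutes 10–40, I apply 5 µM NBQX and 20 µM picrotoxin, so that lost input is less likely to pass for an intrinsic effect, and minutes 35–40 supply my control rate. With both blockers still present, I add ZD7288 during minutes 40–130 and measure firing during minutes 125–130.

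I will score a unit as inhibited if it falls to 20% of control or less. Regular units, whose interval standard deviation divided by the mean is below 0.5, get their own tally. For bursters, I will use intervals between burst onsets.

Such long sessions need equally long vehicle runs to reveal rundown, and I must follow waveforms so that a lost unit is not counted as silenced. Prolonged ZD7288 can also affect other channels and transmitter release, so my report will say that silencing supports Ih dependence without proving it.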